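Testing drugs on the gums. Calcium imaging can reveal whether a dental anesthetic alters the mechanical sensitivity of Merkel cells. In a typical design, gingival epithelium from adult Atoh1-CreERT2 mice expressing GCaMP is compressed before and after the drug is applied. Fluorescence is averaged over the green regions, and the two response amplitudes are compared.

A smaller signal would not establish an effect on Merkel cells. This driver can label mainly other oral epithelial cells, which have compression responses of their own. Prefer VGLUT3-Cre, and stain gingival whole mounts for GFP and the Merkel marker keratin 8. Specificity, the number of double-positive cells divided by the number of GFP-positive cells, should approach one among the cells analyzed. Compare drug responses one cell body at a time, using only cells within clusters, because scattered gingival cells are mostly keratin 8-negative even with the better driver.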